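A bioinformatician would naturally assume that giving every assembly program the same lightly trimmed sequencing reads makes a fair comparison. Yet one program recovers far fewer genes from such reads than from strictly trimmed ones, probably because leftover errors disrupt it, while its rivals do well.

Enzyme screens have a similar weakness. New RNA-making enzymes are usually tried in the mildly alkaline buffer of the established one, so those that work best in mild acid get rejected. In both fields, identical treatment leaves some contestants much further from their best than others.

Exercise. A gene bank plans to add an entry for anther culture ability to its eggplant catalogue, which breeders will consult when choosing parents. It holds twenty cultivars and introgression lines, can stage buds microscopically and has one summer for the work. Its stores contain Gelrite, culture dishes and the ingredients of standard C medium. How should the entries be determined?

Solution. A diverse collection is about to receive permanent labels, and using what is in stock would base them on one condition. Such labels understate anything adapted to other conditions. The genotypes correspond to the programs or enzymes, and the induction medium to the trimming or buffer. Lines giving only callus on C would be listed as unresponsive, steering breeders away from usable parents.

The analogy cannot supply a better medium, and there is no simple scale like pH to follow. It is a particular, unexplained fact that some such eggplants give direct embryos within a month on half-strength MS with 1.5% sucrose and 2 mg/L zeatin riboside. Because the evidence comes from one family, test this beside C. Give each genotype three replicates of 15 vacuolate-stage anthers per medium, with eight days at 35 °C in darkness before transfer to 25 °C. Count embryos and callus separately, and publish each score with its medium.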